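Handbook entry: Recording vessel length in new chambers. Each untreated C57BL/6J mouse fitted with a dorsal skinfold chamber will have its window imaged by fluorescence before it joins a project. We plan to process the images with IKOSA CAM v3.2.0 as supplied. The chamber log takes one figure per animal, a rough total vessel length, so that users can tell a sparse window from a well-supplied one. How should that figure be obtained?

These figures arise when software trained on chick membrane and fundus photographs traces the fluorescent vessels and adds up the traced paths. Its output becomes misleading when someone uses its branch count, which in chambers can reach about ten times a person's count. Our log takes only a rough length from untreated animals, and there the tool's totals are similar to hand tracings, so the ordinary automated run serves.

1. Image the window at the usual magnification and record the pixel size, because the length has to be converted into real units.
2. Select the same size of region in each animal, because a larger region contains more vessel and would distort the comparison.
3. Run the tool and glance at the overlay, to confirm that the right image and region were processed.
4. Round the total length sensibly, because the log needs only an approximate value.
5. Enter that length with the software version, so that later users know its source. No junctions need counting by hand, since no branch figure enters the record.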